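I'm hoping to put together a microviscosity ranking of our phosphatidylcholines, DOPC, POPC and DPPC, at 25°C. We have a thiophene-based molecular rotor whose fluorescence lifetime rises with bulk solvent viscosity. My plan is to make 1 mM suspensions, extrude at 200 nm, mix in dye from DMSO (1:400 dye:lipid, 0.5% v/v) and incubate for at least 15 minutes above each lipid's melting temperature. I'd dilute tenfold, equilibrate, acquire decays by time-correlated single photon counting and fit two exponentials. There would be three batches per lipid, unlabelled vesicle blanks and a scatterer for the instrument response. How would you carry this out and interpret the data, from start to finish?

Let's begin with what a rotor calibration assumes: a uniform solvent in which friction controls nonradiative decay. A bilayer has gradients of polarity and order, so could dye added from water report its location instead? To scramble our ranking, its environment would have to differ enough between lipids to outweigh packing. All three share a phosphocholine headgroup, and we load each while fluid, so that is unlikely. DOPC and POPC should hold the dye particularly similarly. Comparing emission spectra will flag a large polarity difference.

Gel-phase DPPC could also expel or cluster the dye on cooling. At 1:400, quenching strong enough to hide the gel–fluid contrast is unlikely, and free dye in water should be dim and short-lived. We can check with a dye-only sample and DPPC labelled at 1:800.

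So we proceed as planned. We hydrate dried films in one buffer, extrude about 21 times and check size by light scattering. DOPC and POPC can be handled at room temperature, while DPPC, which melts at 41°C, needs hydration, extrusion and labelling at about 50–55°C. A 0.5 mM dye stock gives 2.5 µM at 0.5% DMSO. Dilution leaves 100 µM lipid, 0.25 µM dye and a negligible 0.05% DMSO. After about 30 minutes at 25°C, we collect at the magic angle to roughly 10,000 peak counts, keeping detection below about 1% of the pulse rate, and record the blanks and instrument response.

We then fit by reconvolution, inspect the residuals and compare intensity-weighted mean lifetimes, Σaτ²/Σaτ, across batches, without assuming that two components mean two phases. We should find DPPC clearly highest, followed by POPC and then DOPC, with the two fluid lipids close enough that batch scatter may blur their gap. A methanol–glycerol calibration at 25°C, analysed identically, converts these to apparent microviscosities, with DPPC reported as a lower bound if it exceeds the calibrated range.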